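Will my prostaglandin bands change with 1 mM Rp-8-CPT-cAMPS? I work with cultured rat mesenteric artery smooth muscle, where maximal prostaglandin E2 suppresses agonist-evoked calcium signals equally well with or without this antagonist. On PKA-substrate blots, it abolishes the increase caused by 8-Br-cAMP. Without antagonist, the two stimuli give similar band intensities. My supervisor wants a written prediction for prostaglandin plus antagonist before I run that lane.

Each readout has its own reserve, so predict a partial loss of bands. Calcium suppression may require only one small, saturated PKA pool. Your blot also counts the other pools, whose activity can fall while suppression stays maximal. Complete block of the analog does not imply complete block of the receptor response, either.

Run matching basal lanes and calculate 1 − (evoked increase with antagonist)/(evoked increase without it). Expect a value clearly between zero and one. Evidence for the exact size is thin, so measure it in several independent cultures.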